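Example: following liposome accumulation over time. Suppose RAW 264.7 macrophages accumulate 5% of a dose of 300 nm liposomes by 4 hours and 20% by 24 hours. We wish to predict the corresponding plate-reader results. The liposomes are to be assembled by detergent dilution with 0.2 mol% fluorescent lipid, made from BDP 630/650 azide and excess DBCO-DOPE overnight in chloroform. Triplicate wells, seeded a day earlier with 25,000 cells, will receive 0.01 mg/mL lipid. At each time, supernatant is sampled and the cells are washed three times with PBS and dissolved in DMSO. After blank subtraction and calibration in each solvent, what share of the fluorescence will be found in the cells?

For fluorescence to follow lipid, I need the dye to stay attached and each fraction to be measured fairly. I start with the coupling, because free BDP dye is hydrophobic and could enter cells by itself. Strain-promoted cycloaddition overnight with excess DBCO-DOPE should be nearly complete at ordinary preparative concentrations. Even if 1% remained free and all of it entered cells, it would add only about one percentage point. Doubling the early reading would take at least 5% free dye, which seems unlikely. The leftover DBCO lipid is a trace, nonfluorescent component, and the two acyl chains should keep the conjugate anchored.

Next I consider the detergent and solvents. Detergent diluted enough to form liposomes, then diluted again for dosing, should extract little of that conjugate. At 0.2 mol%, self-quenching is slight, so dissolving the liposomes should not produce a large jump in signal. DMSO does change the dye's brightness, but separate calibration handles that, and medium contributes little background in the far red. Lipid digestion inside cells should leave most of the fluorophore recoverable.

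That leaves the plastic and the washes. Liposomes stuck to the well would be extracted and counted as cellular, while detached cells would be lost. With an established adherent culture and three gentle washes, I expect both effects to be modest and partly opposed. Assuming 100 µL per well, the dose contains roughly 3 pmol of dye, so 5% gives around 1 to 2 nM in a similar volume of DMSO, which a good plate reader can measure.

I therefore expect about 5% of the calibrated fluorescence in the cells at 4 hours and about 20% at 24 hours, leaving roughly 95% and 80% in the supernatant. I would calculate these from concentration multiplied by each fraction's total volume and call them cell-associated, since surface-bound liposomes count too.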